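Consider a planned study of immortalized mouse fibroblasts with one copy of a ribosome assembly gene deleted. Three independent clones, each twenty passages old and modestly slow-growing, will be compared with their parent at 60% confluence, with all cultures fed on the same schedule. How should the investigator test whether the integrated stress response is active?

Nutrient exhaustion is the familiar concern, but equally fed, subconfluent cultures make it an unlikely source of differences.

More important is how long the insult has lasted, since early effects often fail to hold under continued exposure. Candida yeast given fluconazole with cyclosporin A decline at first and then regrow, for unknown reasons. These fibroblasts have had twenty passages in which to adjust to their deletion, so conventional markers might understate the response and wrongly clear the pathway.

In human K562 knockouts, mild chronic activation can go unseen in phospho-eIF2α, CHOP and ATF4 target transcripts, possibly owing to feedback. A powerful inducer such as thapsigargin does not test for that blind spot. Suspect it in fibroblasts, and check ATF4 translation by flow cytometry. Place a red fluorescent protein downstream of ATF4's two upstream open reading frames, and normalize to GFP from another copy of the promoter. Record at least 5,000 cells per sample on four days. Activation should give a ratio above the parent's across clones, reduced both by restoring the gene and by the inhibitor ISRIB (start at 500 nM for 24 hours, and titrate).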